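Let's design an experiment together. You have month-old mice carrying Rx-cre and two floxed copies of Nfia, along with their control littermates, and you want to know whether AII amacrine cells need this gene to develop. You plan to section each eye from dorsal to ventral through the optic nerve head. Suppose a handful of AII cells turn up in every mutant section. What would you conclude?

Stain them for NFIA before concluding anything. In partly depleted regions of these mutants, the leftover AII cells still make it, probably having escaped recombination. Complete protein loss covers large parts of nasal retina, which your sections miss.

That geography comes from one colony, so check yours. Co-stain oriented wholemounts, and express NFIA-positive AII density relative to controls, region by region. If dorsal and ventral values exceed nasal ones, separate nasal counts are worth trying first, though they may not beat pooling. Pick those fields by missing protein, and compare them with the same spot in littermates.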